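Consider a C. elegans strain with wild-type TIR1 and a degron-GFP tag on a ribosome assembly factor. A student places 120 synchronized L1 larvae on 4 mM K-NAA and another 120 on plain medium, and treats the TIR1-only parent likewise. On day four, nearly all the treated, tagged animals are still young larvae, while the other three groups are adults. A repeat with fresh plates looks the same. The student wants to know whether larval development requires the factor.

Begin by comparing the arrested group with its controls, because the conclusion rests on them. The tagged strain matures on plain medium, so the tag and TIR1 do not block growth without treatment. The parent matures on K-NAA, so the compound does not block growth without the tag. Development stops only when the factor is targeted for degradation.

The choice of auxin becomes a concern when treated animals develop normally or show only a weak defect. IAA and K-NAA can give different phenotypes for one protein even when both remove visible GFP, so such results need testing on each at 4 mM with matched controls. Here the animals arrest strongly and reproducibly. There is no negative to question, and even normal growth on IAA would not cancel the finding. One auxin is sufficient, and the analysis proceeds in the ordinary way.

1. Calculate percent arrest for each group as 100 times the number of arrested larvae divided by the number of animals scored. Keep the two runs separate so that their agreement is visible.
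2. Record the stage at which the larvae stopped. Use the day-four observations, since an earlier count can mistake slow growth for arrest.
3. Inspect the control adults, including their gonads, to confirm that they are healthy.
4. Document depletion by imaging several tissues in treated and untreated larvae. Allow at least two hours of exposure, because some TIR1 constructs act more slowly than others.
5. State the compound, its concentration and the stage at which exposure began alongside the result.

The student should conclude that the factor is required for larval development. The stage of arrest is reported as the outcome on 4 mM K-NAA from L1 onward, and the work can be written up with the auxin already used.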